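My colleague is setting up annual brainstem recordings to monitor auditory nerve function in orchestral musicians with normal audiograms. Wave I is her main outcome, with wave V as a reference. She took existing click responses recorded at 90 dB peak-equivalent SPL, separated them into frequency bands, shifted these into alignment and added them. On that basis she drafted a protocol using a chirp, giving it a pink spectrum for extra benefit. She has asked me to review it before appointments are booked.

The prediction assumes that a chirp moves each region's response without changing its size. At this level, chirps also shrink basal responses. The likely cause is that intense low frequencies excite the base, and a chirp staggers this drive against the high-frequency drive that a click delivers simultaneously. Shifted click data cannot show that.

Pink weighting is therefore the choice to reconsider first. Either spectrum gains roughly 40% in the lowest band, but pink can lose about a third in the highest, where white loses little. Wave I relies heavily on the base and may gain nothing with pink. Even wave V should benefit more with white. I recommend a white chirp, subject to this pilot.

1. Match clicks and chirps in magnitude spectrum and energy, for both spectra. Compensate a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. Record all four at the monitoring level, in quiet and in spectrally matched noise highpass-filtered at 0.5, 1, 2, 4 and 8 kHz. Subtract successive responses to derive bands.
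3. Align click and chirp waveforms within each band. Integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusting to the observed latencies.
4. Calculate 100 × (chirp − click)/click per band, bootstrapping over musicians. Synchronization alone predicts no negative values. Check that the gains and losses account for the broadband result.
5. Before retuning the sweep for wave I, check whether the I–V interval falls steadily with band frequency, and whether aligning bands on average wave-I rather than wave-V latencies enlarges wave I. Neither is likely, and sex-specific timing is unlikely to help. Individual alignment may help, but verify it on held-out trials, because noise also aligns.

The expected sizes are provisional and the mechanism is inferred. She should recheck at other levels or in musicians who develop hearing loss.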